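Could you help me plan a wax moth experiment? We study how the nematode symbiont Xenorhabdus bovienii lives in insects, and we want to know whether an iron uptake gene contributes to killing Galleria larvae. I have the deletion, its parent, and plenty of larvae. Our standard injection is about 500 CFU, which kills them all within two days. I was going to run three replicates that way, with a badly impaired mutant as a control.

The usual design uses one dependable, fully lethal dose, and it tilts the result toward "no effect." A mutant with a modest handicap can probably still swamp the larva's defenses, giving the same curve as its parent in all three replicates. Your control could look convincingly attenuated while that happens. I would proceed as follows.

1. Find the dose at which the parent just fails to kill everything. Work down from 500 CFU in threefold dilutions, aiming for 90–95% mortality. This step matters most. The supporting evidence is slim and comes from flies, so establish the number in your own larvae.

2. Inject every strain at that dose and at about three times as much, in the same session. Borrowing from fly work, start with more than 50 larvae per group.

3. Check that survivors are likely to have received bacteria. At a mean of m cells, a fraction exp(−m) of injections is empty, and the coefficient of variation is 1/√m. Ten cells gives a tolerable 32% scatter and almost no empty injections. Three cells leaves 5% of larvae uninfected, enough to explain the survivors.

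4. Plate each inoculum. Near the threshold, a small shortfall looks like attenuation.

5. Keep scoring well past your usual two days, for four days or longer if deaths continue.

6. Run a log-rank test of mutant against concurrent parent at each dose. Report both when larvae died and how many remained alive.

7. Repeat with independently grown cultures and, ideally, restore the gene to see whether any defect disappears.

A defect at both doses points to a larger role for the gene, and one confined to the lower dose points to a smaller role. If neither shows one, state that none was detected at those doses. Injection bypasses natural entry, so feeding or nematode delivery would need its own test.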